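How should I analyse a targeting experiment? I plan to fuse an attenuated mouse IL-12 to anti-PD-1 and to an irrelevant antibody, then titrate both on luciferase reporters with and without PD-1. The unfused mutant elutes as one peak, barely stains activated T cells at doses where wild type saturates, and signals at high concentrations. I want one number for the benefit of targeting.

Best answer: Before quantifying rescue of a weakened ligand, ask whether its weakness is known only from a piece of the receptor. Pieces can mislead because the other subunits add grip. An IL-12 mutant that binds one purified chain poorly may still attach to cells, and then targeting adds little, probably because it is anchored already.

That requires retained cell binding, however. Your activated T cells carry both chains, and the mutant hardly stains them. Lost cell binding with preserved signalling is just what to select for, so go ahead. Use dilutions spanning wild-type and untargeted mutant potency, fit the curves, and report EC50(control) divided by EC50(targeted) for each reporter line.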